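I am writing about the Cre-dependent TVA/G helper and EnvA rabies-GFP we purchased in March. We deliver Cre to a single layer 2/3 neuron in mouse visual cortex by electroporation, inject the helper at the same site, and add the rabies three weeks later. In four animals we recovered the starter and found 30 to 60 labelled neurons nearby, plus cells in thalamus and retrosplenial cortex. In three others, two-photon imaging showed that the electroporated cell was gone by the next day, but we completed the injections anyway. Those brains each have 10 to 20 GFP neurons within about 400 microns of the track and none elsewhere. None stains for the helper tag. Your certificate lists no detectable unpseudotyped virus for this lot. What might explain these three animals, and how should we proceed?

The likeliest explanation is Cre-independent TVA expression from the helper. Traces too low for tag staining can admit EnvA rabies, while leaked G is usually insufficient for spread, giving local cells and no distant ones. Residual unpseudotyped virus is less likely given the certificate and the purely local pattern. Cre from the dying cell is also unlikely, as it should produce tag-positive cells.

Your three animals are effectively no-Cre controls, so roughly 10 to 20 of the local cells in each successful animal may also be background. The thalamic and retrosplenial inputs should be sound.

I suggest proceeding as follows:

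1. Inject two or three mice with helper and rabies without Cre, and two with rabies alone. Match the lots, doses and survival time, since labelling accumulates. Label only in the first group confirms leak. If rabies alone labels cells, please send us the images and lot number.

2. Test helper dilutions of 1:3, 1:10 and 1:30, then confirm that the cleanest still supports spread from a starter, because G falls too.

3. If background persists, omit the AAV and electroporate TVA, G and a marker plasmid directly, adding rabies one to three days later. This is the cleanest option for single cells. A helper with the lower-affinity TVA66T is the alternative if you prefer AAV.

For your existing data, subtract the mean background from the local counts only, and report raw, control and corrected values, since individual false inputs cannot be identified. Then check that your conclusions survive subtracting the highest control count. At present that is 20, leaving 10 to 40 local cells per starter, although further controls could run higher.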